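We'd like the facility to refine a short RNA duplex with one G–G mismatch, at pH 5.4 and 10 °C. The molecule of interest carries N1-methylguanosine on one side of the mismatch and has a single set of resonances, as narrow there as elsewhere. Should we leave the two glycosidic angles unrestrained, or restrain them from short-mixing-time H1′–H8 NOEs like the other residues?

Intensities become unreliable rulers when a site switches conformation and its peaks broaden. An unmodified G–G Hoogsteen pair often does so, moving between syn–anti and anti–syn until neither base shows a convincing syn NOE.

For that to happen, each guanine must be able to take the anti position and donate its imino. Your methylated residue has no imino to give, and the single set of narrow lines agrees with one trapped orientation. Since this modified molecule is itself your target, leaving the angles free would simply waste information.

We'll restrain them normally, calibrating against cytosine H5–H6. A peak approaching that reference indicates syn, at about 2.5 Å, and one roughly ten times weaker indicates anti.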